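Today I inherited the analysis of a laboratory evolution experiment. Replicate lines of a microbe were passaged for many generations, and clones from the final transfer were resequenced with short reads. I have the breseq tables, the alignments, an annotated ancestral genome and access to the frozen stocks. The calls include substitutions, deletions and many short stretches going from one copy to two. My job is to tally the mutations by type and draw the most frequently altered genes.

The short duplications could change my tally the most. If this genome has active insertion sequences, each such call might hide an entire element. Many elements duplicate their target and sit between the copies, and breseq can show just the duplication, probably because reads cannot span the element and its interior maps elsewhere. Copying the table would inflate small indels and miss kilobases of DNA, so I will work in this order.

1. I will flag every short 1→2 call and compare its length with the target duplications of this organism's elements. About 8–11 bp is a guide for Halobacterium. If the lengths are unknown, I will look for sizes that recur at unrelated loci.
2. I will class matches as probable insertions, even multiples of three. Changes in homopolymers or existing repeats are more likely to be slippage.
3. I will inspect reads, including clipped ends and mates. Flanks joining opposite ends of an element indicate insertion. Adjacent copies with unique DNA on both sides indicate a true tandem duplication.
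4. I will amplify important sites and examples of each length beside the ancestor, using unique flanking primers and enough extension for several kilobases. Elements generally add 0.5–2 kb, occasionally more than 3 kb, while tandem duplications barely shift a band.
5. I will Sanger-sequence both ends for identity, orientation and repeats, because duplication length cannot name an element.
6. I will draw each affected gene as interrupted, with the element between the repeats. Its length is the ancestral length plus the element plus one target.
7. I will count each duplication and its junctions as one event, marked as confirmed or inferred.

This rule rests on limited evidence, and its error rate is unknown, so my own checks must show how well it holds here. Another breseq version or better annotation may name elements outright, and elements that make no duplication will escape this screen.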